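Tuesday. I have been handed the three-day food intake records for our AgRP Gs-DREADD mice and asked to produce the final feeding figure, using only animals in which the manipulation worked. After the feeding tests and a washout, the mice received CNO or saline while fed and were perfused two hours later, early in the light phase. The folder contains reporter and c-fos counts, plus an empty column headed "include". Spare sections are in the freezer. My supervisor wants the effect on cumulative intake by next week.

The figure depends on how I fill that column. A c-fos cutoff is tempting, but that habit comes from Gq, which induces c-fos in these neurons without a detectable rise in phosphorylated CREB (pCREB). Gs can do the reverse and still keep mice eating for days. CREB being upstream of Fos doesn't rescue the cutoff. I could lose most of my good animals and select the remainder on background staining.

So I'll immunostain the receptor's tag and decide inclusion on targeting, blind to intake. That also works for mice whose last injection was saline.

Then I'll confirm signalling at group level with pCREB. Each mouse gets 100 × double-positive cells / reporter cells, and I'll compare CNO against saline. If that is inconclusive, the difference Δ and between-mouse standard deviation σ suggest a follow-up size of 16(σ/Δ)² + 1 per group.

The evidence for flat c-fos is narrow, so I'll plot both markers for our construct. Cumulative 72-hour intake will then come from every correctly targeted mouse, regardless of its c-fos count.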